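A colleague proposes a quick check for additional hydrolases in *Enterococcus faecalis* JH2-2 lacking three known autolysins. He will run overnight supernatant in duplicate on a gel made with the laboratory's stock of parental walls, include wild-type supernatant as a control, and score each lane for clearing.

This plan will overlook AtlE even if the control works. That hydrolase escapes detection on parental walls but is visible on autoclaved, poorly cross-linked JH2-2 cells. Whether wall structure or handling makes the difference remains open.

I recommend replacing the stock with autoclaved JH2-2 and Δ*ponA* Δ*pbpF* Δ*pbpZ* cells and renaturing for 72 hours. Each needs an acid-stripped and an untreated version, since stripping favors some enzymes in suspension but blocks AtlE. He should proceed with those four gels.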